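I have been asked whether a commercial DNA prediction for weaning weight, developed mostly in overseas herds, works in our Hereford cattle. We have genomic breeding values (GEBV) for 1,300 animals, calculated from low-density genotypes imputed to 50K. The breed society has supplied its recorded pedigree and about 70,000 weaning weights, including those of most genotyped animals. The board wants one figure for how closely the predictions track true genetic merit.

The figure I need is the genetic correlation between GEBV and weaning weight, from bivariate REML with the pedigree relationship matrix A.

My main decision concerns the GEBV residual. A sum of marker effects is fully heritable in theory, which suggests fixing it at zero. But imputation mistakes and wrong sires create variation that does not follow A, and estimated heritability can fall to around 0.4. Calling that noise genetic should multiply the correlation by roughly the square root of the heritability, costing about 30% at 0.5. Omitting a positive residual covariance should inflate it instead. These are theoretical expectations, so I will compare fits myself.

1. I will remove any training animals' records, retain ungenotyped relatives' weights and trace at least three generations.
2. I will fit GEBV = mean + animal + residual, repeating this for any other equation we receive. Heritability clearly below one will send me back to parentage, sample identity and imputation.
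3. I will fit that jointly with weight = fixed effects + animal + residual, using G ⊗ A with G unstructured.
4. I will estimate both residual variances and, because animals have both observations, their covariance. I will start from the univariate variances and small covariances, giving the GEBV residual at least 5% of its variance, and require only positive definite matrices.
5. If the data support them, weight gets maternal genetic and maternal permanent environmental effects. G becomes 3 × 3, including direct–maternal and GEBV–maternal covariances.
6. I will calculate accuracy as cov(a,g)/√[var(a) × var(g)], where a and g are the direct additive effects for weight and GEBV.

If the GEBV residual converges to zero, I can fix it near zero and drop the residual covariance. Otherwise, that constrained fit is only a sensitivity check. The board will get accuracy and GEBV heritability, each with its standard error.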